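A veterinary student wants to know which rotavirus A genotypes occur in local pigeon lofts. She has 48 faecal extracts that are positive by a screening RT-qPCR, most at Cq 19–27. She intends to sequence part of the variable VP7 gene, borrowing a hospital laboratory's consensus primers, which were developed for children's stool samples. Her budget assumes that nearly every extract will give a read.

**1. Do the low Cq values justify her budget?**

No. They show that viral RNA is plentiful, but say nothing about whether the VP7 primers bind. Consensus primers developed for one host's viruses can miss most strong positives from another host, even when the product is short.

**2. What should she order?**

She should order one pair for each lineage circulating in pigeons, since another broadly degenerate pair risks the same poor fit. She should align recent regional sequences by lineage and choose an informative stretch of roughly 200 bases. Each primer needs a closely matched 3′ end and few degenerate positions. She can then pool the pairs in a one-step RT-PCR, starting at 0.2 µM per primer, and compare the sequenced products with references.

**3. How can she tell whether this works?**

The reasoning comes from limited experience with swine influenza, so she must establish yield and reaction conditions in a pilot covering each lineage. If strong extracts amplify another segment but fail for VP7, she should check primer fit before repeating them.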